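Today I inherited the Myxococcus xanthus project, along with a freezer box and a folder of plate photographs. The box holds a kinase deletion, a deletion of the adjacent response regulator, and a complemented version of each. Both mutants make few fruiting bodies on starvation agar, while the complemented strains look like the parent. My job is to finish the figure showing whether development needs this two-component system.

My first thought is to count the fruiting bodies and write it up. But does anything in this box actually lack the system? One mutant still has the kinase, which might phosphorylate something else. The other still has the regulator, which might stay active unchecked. Either leftover could block development, and complementation would hide the distinction by handing it back its partner. I know of little evidence on how often that happens, so I will have to test it.

I need both genes out. Since they are adjacent, I can reuse the outer flanks with new junction primers for an unmarked, in-frame deletion. I will also restore the pair at near-native expression and spot all strains together, with vector controls.

If the double fruits poorly and the pair rescues it, I can say the system is needed. If its confidence interval excludes a meaningful shortfall, which I will define beforehand, development on this agar can do without it. In that case I will put each gene back alone and see whether the defect returns.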